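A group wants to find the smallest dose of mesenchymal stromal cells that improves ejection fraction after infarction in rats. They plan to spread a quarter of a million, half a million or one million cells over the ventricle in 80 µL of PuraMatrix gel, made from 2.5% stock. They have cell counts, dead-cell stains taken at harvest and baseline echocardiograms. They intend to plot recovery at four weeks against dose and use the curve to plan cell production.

Start with what the heart receives. A counted cell must survive mixing and then stay on a moving surface, so, approximately:

Effective starting dose = cells applied × fraction surviving × fraction retained.

Harvest counts supply only the first term. If either fraction is small, the curve will overstate how many cells are needed, or show no benefit at all.

Consider survival. The peptide is acidic, which suggests neutralizing it with NaOH. Doing so actually increases cell death, probably through the compact aggregates it produces. Sonicating those aggregates restores survival, but retention then approaches zero within an hour, even though the material holds on a tilted slide. A cohesive coat probably has to finish assembling in place.

Unneutralized peptide mixed with cells in Hanks' balanced salt solution (HBSS) sits at pH 4–5, which these cells tolerate for an hour, and it stays on the heart. Omitting the base therefore keeps both fractions high.

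Concentration is the remaining constraint. Retention suffers below 0.8%, and survival suffers at 1.2% or more, so aim for 0.8–1.0%. The procedure follows.

1. Sonicate the untreated stock to reduce its viscosity.
2. Since peptide mass is conserved, stock volume = final volume × target concentration ÷ stock concentration. Here, 80 × 0.8 ÷ 2.5 is about 26 µL.
3. Add 14 µL of 30% sucrose, giving about 10% sucrose without starting gelation.
4. Suspend each dose in 40 µL of HBSS, so that only cell number varies.
5. With the heart exposed, combine gently and apply dropwise. The salt starts gradual setting.
6. Estimate survival by dead-cell staining against saline at 10 and 60 minutes.
7. Reject mixtures if 20 µL runs on a vertical slide within five minutes. Then measure labeled-cell retention in pilot hearts an hour after closing the chest.

Plot recovery against the resulting effective dose. Donor DNA alone cannot supply both fractions, because dead cells also contain DNA, and these early checks do not establish survival at four weeks.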